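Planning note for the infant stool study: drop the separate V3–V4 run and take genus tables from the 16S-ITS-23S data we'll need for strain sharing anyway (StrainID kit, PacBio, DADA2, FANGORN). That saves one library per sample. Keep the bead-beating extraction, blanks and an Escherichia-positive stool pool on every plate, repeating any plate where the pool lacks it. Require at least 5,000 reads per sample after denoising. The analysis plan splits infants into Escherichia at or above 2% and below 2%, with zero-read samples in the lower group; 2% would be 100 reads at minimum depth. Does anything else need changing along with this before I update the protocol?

An Escherichia value in the new table will be its share of the long amplicons that survive PCR, sequencing, denoising and classification. The analysis treats that share as placing an infant above or below 2%. The figure of 100 reads holds only if Escherichia passes through those steps about as efficiently as everything else.

Some ways of losing it seem covered. Its ribosomal genes are normally linked, so it offers a suitable template. Bead-beating can shear DNA, but usually leaves fragments long enough for an amplicon of a few kilobases. Blanks address contamination, and the pool would expose complete failure of the primers or the taxonomic assignment. If 100 reads really were expected, sampling alone would essentially never produce a zero.

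Partial loss worries me more. DADA2 needs repeated, error-free copies of a sequence to establish a variant, and those become scarcer as reads lengthen. E. coli has seven ribosomal operons, which often differ across the spacer, so 100 reads may be about fourteen per variant before errors, and fewer if strains coexist. V3–V4 collapses most of that diversity. The resolution that helps with strain sharing could therefore make a modest population shrink or vanish. Different primers also change the recovery of other genera, including dominant ones such as Bifidobacterium, which shifts the denominator.

Neither safeguard measures this. The 5,000-read minimum can be met by other taxa, and the pool passes with any Escherichia at all, even if it is rich in the genus and badly undercounted. Infants somewhat above 2% could thus enter the lower group on a passing plate. I cannot say how often, but that error would directly affect the main comparison.

Before removing V3–V4, I would run it once on about two dozen study extracts, including several with low or zero long-read Escherichia, and compare the calls with long-read data subsampled to your minimum depth. If they agree apart from scatter close to 2%, update the protocol as written. If infants systematically change groups, keep V3–V4 for the grouping and use the long reads for strain sharing.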